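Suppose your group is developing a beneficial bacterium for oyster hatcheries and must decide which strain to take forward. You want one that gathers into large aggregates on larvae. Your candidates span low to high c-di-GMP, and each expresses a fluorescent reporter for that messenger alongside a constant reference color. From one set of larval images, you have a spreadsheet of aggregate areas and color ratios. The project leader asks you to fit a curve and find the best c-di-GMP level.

Before fitting anything, ask whether the points at the high end describe the bacteria you would actually supply. Those candidates express the reporter most strongly, and it may disturb their aggregation in the animal. Your curve could then show a false optimum, and you would discard your best strain. Good performance in a flask cannot rule this out.

So remake each candidate with only constitutive GFP. Give the two versions to separate larvae at the same dose, and image them at the same time. Put most of your animals in the GFP groups, keep the zeros, and rank the candidates on those images.

Next, starting with the brightest responder, ask whether each sensor version reproduces its partner's aggregate area, number and compactness. If so, divide background-subtracted reporter signal by background-subtracted reference signal and use that in your curve. If not, the strain keeps its GFP size ranking but has no trustworthy host c-di-GMP value to plot.

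The evidence here is narrow and qualitative, and no safe expression threshold is known. That is why you check every candidate.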